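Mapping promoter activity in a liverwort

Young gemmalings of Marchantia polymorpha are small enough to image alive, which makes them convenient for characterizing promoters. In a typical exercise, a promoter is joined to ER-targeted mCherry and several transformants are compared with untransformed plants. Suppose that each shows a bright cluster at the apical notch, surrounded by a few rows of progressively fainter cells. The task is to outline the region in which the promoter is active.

A single ER-targeted mCherry gene can give two products: protein retained in the ER, and free protein that passes between cells through plasmodesmata. Outlining everything fluorescent can therefore overestimate the domain, and do so consistently in every transformant.

Location within the cell distinguishes the two. Acquire thin confocal sections through nuclei at high magnification, with settings chosen for the faint rows. In each row, look for either a network encircling an unlit nucleus, which marks the ER, or an evenly lit nucleus and cytoplasm, which marks free protein. Treat haze spanning cell walls as likely spillover. Then relate intensity to distance from the cluster. Declining free signal implies import, although it cannot exclude slight expression.

Outline only the cells with clear ER signal, remembering that cells leaving the notch may have inherited theirs. This behavior is known from Arabidopsis roots and should be tested in liverworts. Compare ER-targeted CFP driven by the same promoter at equal sensitivity, or locate the transcript by in situ hybridization.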